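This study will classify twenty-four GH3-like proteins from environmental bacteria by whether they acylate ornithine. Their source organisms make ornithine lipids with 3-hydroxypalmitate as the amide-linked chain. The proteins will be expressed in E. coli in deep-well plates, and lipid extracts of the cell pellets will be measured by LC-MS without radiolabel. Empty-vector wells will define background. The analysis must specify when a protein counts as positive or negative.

Pellet data will support positive calls only. A mass spectrometer cannot reveal activity for which the host supplies no substrate. OlsH can lack detectable product in E. coli despite clear lysate activity, although that negative is sparsely documented and unexplained. We will treat this as a possibility for every homologue.

Each pellet-negative strain will be lysed and assayed with ornithine, 4 mM ATP, 2 mM MgCl₂ and Triton-dispersed fatty acid for 30 minutes at 30 °C. Palmitate and 3-hydroxypalmitate will occupy separate wells, with matching empty-vector lysates. Both are required because OlsH gives much less signal with the hydroxy acid. Replicate reactions will be pooled, extracted and searched for the corresponding acyl-ornithine.

An identified product absent from controls, in pellets or with either acid, will count as positive. Peak sizes will not be used to name natural substrates. Proteins positive only in lysate will be followed up there with their stronger-signal acid.

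All others will be recorded as unresolved, and called negative only after soluble expression, additional substrates and a known active enzyme have been checked.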